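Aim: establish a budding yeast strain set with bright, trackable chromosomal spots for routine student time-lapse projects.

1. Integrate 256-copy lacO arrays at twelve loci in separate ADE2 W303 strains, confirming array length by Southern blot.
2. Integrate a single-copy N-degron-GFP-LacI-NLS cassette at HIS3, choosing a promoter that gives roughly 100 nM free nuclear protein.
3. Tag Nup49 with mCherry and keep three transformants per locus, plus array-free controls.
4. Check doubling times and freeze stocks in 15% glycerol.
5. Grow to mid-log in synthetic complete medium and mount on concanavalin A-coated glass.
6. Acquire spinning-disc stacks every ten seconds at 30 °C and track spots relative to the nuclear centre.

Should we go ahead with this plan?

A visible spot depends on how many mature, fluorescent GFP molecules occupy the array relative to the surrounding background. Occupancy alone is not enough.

Nor can occupancy be taken for granted. The plan fixes the free concentration, which sets how quickly empty operators fill, but what sets how quickly they empty? Stable LacI stays until it dissociates. A degron fusion may also be degraded on the DNA, which acts as an extra off-rate and matters most for a protein that normally lets go slowly. Equal backgrounds therefore need not give equal spots.

Whether 100 nM is enough to compensate cannot be worked out from the stated facts, and LacI's affinity in vitro suggests it should be. It has been found experimentally with this label in yeast, however, that the array is far from saturated under these conditions, and a degron fusion can be many times dimmer than stable protein. Incomplete GFP maturation contributes only modestly. The evidence is limited to one degron, and direct interference with binding is not excluded. Southern blots and growth checks would miss the problem, while longer exposures would cost bleaching and time resolution.

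The set should be built with stable GFP-LacI-NLS, using a weak promoter to hold the free pool near 100 nM. First image one locus with and without the degron, at matched background and identical settings, to confirm the gain.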